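Dear student,

Fluorescence anisotropy is meant to measure a protein in cell lysate, by detecting how a labelled probe tumbles more slowly once bound. Leftover DNA and RNA raise the reading too, probably by thickening the liquid, so a lysate rich in them seems to contain more target.

Picture memory tests have a similar weakness. Calling a lookalike image "new" is scored as noticing a change, yet people also say it when they cannot recall the original. A forgettable category can thus seem well discriminated. Both scores have a second way of going up, and samples differ in how much they use it. Now to your plan.

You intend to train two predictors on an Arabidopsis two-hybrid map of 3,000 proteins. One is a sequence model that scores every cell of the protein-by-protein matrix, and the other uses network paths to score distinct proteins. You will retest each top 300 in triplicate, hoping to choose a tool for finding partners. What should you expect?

Your confirmation rate also has a second way up. Self-pairs are your nucleic acid, and a confirmed homodimer is your ambiguous "new": a success on paper that shows nothing about partner finding. In human maps, self-pairs can be tens of times likelier to be positive. I suspect the same in your plant, in which case the sequence model could win merely by favouring them.

Retesting won't expose this, because homodimers really do confirm. Nor should you discard them as one digests DNA, since they are worth knowing about.

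First compare the positive fraction among self-pairs with that among other pairs, and count the self-pairs in each list. Then mask the diagonal and training pairs, take a fresh top 300, and retest those beside positive and random reference pairs. Score homodimer prediction separately, and choose your tool on its results between different proteins.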